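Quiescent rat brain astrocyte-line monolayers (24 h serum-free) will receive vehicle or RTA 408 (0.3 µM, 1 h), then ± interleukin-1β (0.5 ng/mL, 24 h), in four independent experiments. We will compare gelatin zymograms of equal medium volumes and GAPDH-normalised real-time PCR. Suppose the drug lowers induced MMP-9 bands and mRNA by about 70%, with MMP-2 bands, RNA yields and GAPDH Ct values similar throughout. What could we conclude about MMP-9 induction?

I'll follow MMP-9 from the cells to the band, starting with whether there are still as many cells to make it. After roughly two days without serum, the drug, the cytokine or their combination could kill some, and equal medium volumes would not correct for that. To explain a 70% fall, though, I would need to lose around two thirds of the producing cells. That should reduce RNA yield and the constitutive MMP-2 band, yet both hold steady. GAPDH Ct alone would be weak reassurance if equal RNA went into each reaction, but the yields cover that gap. The MMP-9 message also falls relative to GAPDH, which simple cell loss would not cause. Slight toxicity remains possible, but it cannot plausibly account for this effect.

Next, the message is translated and the proenzyme secreted. It could be retained in the cells, stick to the matrix, be degraded or bind TIMP-1, any of which might lower the apparent activity without altering induction. However, SDS electrophoresis separates TIMP from the enzyme and reveals the proenzyme too, while free drug is left behind during running and washing. Steady MMP-2 argues against a general failure of secretion or recovery. Most tellingly, none of these downstream losses would lower the mRNA by a matching amount. Gelatin clearing can saturate, so I would treat the band percentage as approximate, but PCR supports its size independently.

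I would conclude that pretreatment with 0.3 µM RTA 408 suppresses interleukin-1β-induced MMP-9 expression by about 70% in this astrocyte line, with a corresponding fall in secreted enzyme, and that this is not explained by cell death or a general shutdown. The drug acts at or upstream of mRNA accumulation. These measurements do not distinguish reduced transcription from faster mRNA decay, or identify the signalling pathway responsible.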